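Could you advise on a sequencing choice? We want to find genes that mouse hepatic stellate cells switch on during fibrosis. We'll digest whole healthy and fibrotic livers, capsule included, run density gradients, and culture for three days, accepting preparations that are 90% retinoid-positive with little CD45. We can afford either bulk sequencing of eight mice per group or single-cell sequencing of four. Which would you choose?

Your acceptance rule asks one signal to identify the same cells in health and disease. Signals are often shared by populations that nobody examined when the rule was made. For instance, LysM-EGFP brightness separates neutrophils from monocytes in healthy mice, yet the two largely overlap in a Listeria-infected spleen.

In mouse pancreas, gradient-isolated stellate cultures can be about one-third mesothelial despite passing retinoid, FABP4, EPCAM and CD45 checks. The liver capsule bears mesothelium too. Whether it follows your cells through the gradient is only a suspicion, but if fibrosis increased its share, bulk data would present its genes as induced in stellate cells.

With that unsettled, I'd choose single-cell sequencing. Label clusters positive for Msln and Upk1b but negative for Dpt as mesothelial, and remove them before reclustering and comparing groups. On day three, also count GPM6A-stained cells in both groups for an independent estimate. For later bulk work, the pancreatic remedy is to add SCA1 selection, but don't borrow it untested. Validate a positive marker for liver stellate cells, and check that sorting on it depletes Msln and Upk1b.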